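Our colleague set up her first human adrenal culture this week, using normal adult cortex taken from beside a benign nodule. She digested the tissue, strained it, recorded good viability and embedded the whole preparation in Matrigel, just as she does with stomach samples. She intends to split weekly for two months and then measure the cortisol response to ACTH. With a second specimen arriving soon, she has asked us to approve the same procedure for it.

Plate the second specimen as free-floating cells with no matrix. Her stomach protocol works because individual stem cells grow into organoids. Adult cortical cells have far less capacity to divide and instead join together, a process that embedding probably restricts. Her domes are likely to give adherent growth and lose most of their cells when split.

She should prepare 24-well plates with 1.6% Pluronic F-127 in PBS, allowing two hours at room temperature followed by two PBS washes. Each well should receive about 30,000 cells in adrenal medium with WNT3A, R-spondin1, EGF and FGFs 2, 7 and 10. Feeds every three days must leave the aggregates behind. She should see floating organoids within a week, and recheck the coating if cells attach.

Her timetable also needs revising. The ratio of recovered to seeded cells should govern each split, and the ACTH experiment should happen by passage three, after which expansion tails off.

The case against Matrigel is only qualitative, so she should keep the existing domes and count what survives passaging, without depending on them for her experiment.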